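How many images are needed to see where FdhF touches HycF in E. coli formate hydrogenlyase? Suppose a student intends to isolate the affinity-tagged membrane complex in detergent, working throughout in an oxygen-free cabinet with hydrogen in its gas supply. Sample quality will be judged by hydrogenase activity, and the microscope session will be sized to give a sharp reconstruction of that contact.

If N particles are imaged and a fraction f carries FdhF, only N × f show the contact. Hydrogenase activity does not measure f, because hydrogen uptake proceeds without FdhF.

Anaerobic purification under hydrogen drives f almost to zero, so extra imaging buys almost nothing. Purification in air keeps f large enough to resolve the contact, at the expense of an impaired [NiFe] site and some 20-fold in activity.

The student should purify in air, confirm co-eluting FdhF by mass spectrometry, estimate f from a short collection, and set N to the desired number of occupied particles divided by f, reporting the structure as air-exposed.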